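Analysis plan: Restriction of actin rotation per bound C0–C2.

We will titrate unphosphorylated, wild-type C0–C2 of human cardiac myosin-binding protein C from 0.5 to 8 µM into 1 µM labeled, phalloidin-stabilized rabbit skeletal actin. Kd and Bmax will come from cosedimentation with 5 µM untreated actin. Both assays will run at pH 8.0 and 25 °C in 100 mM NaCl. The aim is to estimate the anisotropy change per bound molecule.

Calculate occupancy from the fitted constants as usual. Such extrapolation overestimates binding about twofold for the shorter C0–C1, and an unchecked construct or range would call for binding measurements under the anisotropy conditions. This study, however, uses only C0–C2 below 10 µM, under conditions where its measured and predicted binding agree.

At each point, solve occupancy = Bmax × L/(Kd + L), with free fragment L equal to total fragment minus occupancy times actin concentration. We will plot the anisotropy change against this occupancy and apply no further adjustment.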